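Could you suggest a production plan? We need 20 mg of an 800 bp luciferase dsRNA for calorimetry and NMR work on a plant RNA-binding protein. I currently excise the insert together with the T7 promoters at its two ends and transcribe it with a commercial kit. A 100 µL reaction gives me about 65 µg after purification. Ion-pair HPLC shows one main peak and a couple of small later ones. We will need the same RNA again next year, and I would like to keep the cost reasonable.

Most people would simply scale your reaction to about 30 mL. That would carry forward its main weakness, which is that the promoters face each other. Their polymerases probably interfere, and outward-facing promoters with separate target copies typically give around three to seven times as much in vitro. I would spend the effort on cloning first.

1. Design the centre of the insert as a leftward T7 promoter, about 225 bp of spacer and a rightward T7 promoter. A longer spacer offers no dependable benefit.
2. Put a luciferase fragment on each side, both with sense on the top strand. The left copy yields antisense RNA and the right yields sense. Flipping either would leave you with only one strand.
3. Beyond each copy, add three terminators, such as T7, rrnB T1 and T7, oriented to stop the approaching polymerase.
4. Assemble the halves separately if the supplier struggles with repeats, and verify both in the final clone.
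5. Linearize within the backbone so that the terminators stay attached. Incubate 250 fmol of template per 20 µL at 37°C for two hours.
6. Digest with DNase and RNase T1, then purify. Your late peaks may be multimers, and terminators should reduce them relative to run-off transcription, provided you trim off the uneven single-stranded tails.
7. Only now measure the yield, using dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL). Earlier readings would include unpaired RNA.
8. Estimate the full-length fraction by non-denaturing ion-pair reverse-phase HPLC. Long targets can give shorter duplexes with either layout.
9. Divide 20 mg by the pilot's full-length yield per millilitre to set your batch volume.

Support for this design comes from a limited range of conditions, and longer reactions might narrow the gap. Test your present template alongside it, with equal molar input and identical cleanup.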